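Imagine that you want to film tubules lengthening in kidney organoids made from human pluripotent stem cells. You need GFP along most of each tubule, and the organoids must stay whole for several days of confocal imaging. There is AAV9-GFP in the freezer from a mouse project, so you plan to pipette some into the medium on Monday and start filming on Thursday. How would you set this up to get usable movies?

With that tube, you should expect a dark screen on Thursday. You would then be tempted to say that an organoid is thick, that the virus couldn't get in, and that you must learn microinjection.

But think about the epithelial cells that grow out of these organoids as a flat sheet, all of them bathed in medium. AAV9 labels almost none of those either. AAV2 labels about a tenth. AAV6, at the same dose, labels nearly all, possibly by using different receptors. Thickness cannot explain a gap that occurs in a single layer of cells. In whole organoids the order is the same, with AAV6 giving fluorescence almost throughout. So your most important move is to get AAV6-GFP.

Here is the procedure. First, dissociate a spare organoid and count its cells. Second, suspend mature organoids individually in a low-adhesion 96-well plate, leaving them intact. Third, add 100,000 vector genomes per cell to the medium. If an organoid has 50,000 cells, that means five billion genomes, and dividing by your titre gives the volume. Fourth, image at 72 hours beside an untreated organoid. These conditions do the job, although you might improve on them.

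Fifth, section a few organoids and co-stain with a tubule marker. An organoid can look green all over without its core or every cell type being labelled, and you need to know about the tubules you will film.

Be careful about carrying this result from one differentiation recipe to another. On your first run, put the AAV9 in a few neighbouring wells, with cassette and dose matched, and compare labelling and health at three days and about a week before buying a large batch.

For Monday, then, order a small aliquot of AAV6-GFP, keep the organoids whole, and film the ones with well-labelled tubules.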